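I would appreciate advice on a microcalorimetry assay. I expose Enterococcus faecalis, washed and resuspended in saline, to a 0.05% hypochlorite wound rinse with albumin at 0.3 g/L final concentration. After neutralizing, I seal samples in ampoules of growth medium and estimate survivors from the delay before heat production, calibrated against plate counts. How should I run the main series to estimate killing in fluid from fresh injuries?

A flat heat trace here could suggest complete killing where exudate would leave plenty of survivors. Your mixture lacks peptides, exudate's likely chlorine consumers, and raising protein with albumin and erythrocytes can suppress killing too far.

Resuspend the washed pellet in 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, pH 7.2. Give one part two minutes with one part 3 g/L albumin, then introduce eight parts rinse. The peptone must be present during exposure. Treat the match as provisional until checked against acute exudate diluted tenfold in the reaction.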